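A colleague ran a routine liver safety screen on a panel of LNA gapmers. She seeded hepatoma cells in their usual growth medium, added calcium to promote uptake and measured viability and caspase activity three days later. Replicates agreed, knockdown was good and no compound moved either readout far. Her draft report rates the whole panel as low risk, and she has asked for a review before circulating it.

Flat readouts arise either when compounds are harmless or when cells can survive the harm. Hepatoma cells fed glucose draw much of their energy from glycolysis, which cushions them against the mitochondrial injury implicated in gapmer toxicity. A sequence that is hepatotoxic in mice may therefore look mild despite excellent uptake. This report cannot distinguish the two explanations.

The essential revision is a repeat in which the cells must respire. She should supplement glucose-free DMEM with 10 mM galactose, 10% FBS and 9 mM CaCl₂, retaining a glucose arm for comparison. Concentrations should reach roughly 2–3 µM, with exposures piloted over two to five days. Each signal, less background, should be divided by that of undosed cells in the corresponding medium.

Sign-off requires healthy undosed galactose cultures and a clear gap between known toxic and tolerated oligos, which also set the thresholds. Death or caspase activation that rises with concentration in galactose earns a flag even if glucose shows nothing. Because validation is limited, any low-risk label needs calibration against compounds with known animal outcomes.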